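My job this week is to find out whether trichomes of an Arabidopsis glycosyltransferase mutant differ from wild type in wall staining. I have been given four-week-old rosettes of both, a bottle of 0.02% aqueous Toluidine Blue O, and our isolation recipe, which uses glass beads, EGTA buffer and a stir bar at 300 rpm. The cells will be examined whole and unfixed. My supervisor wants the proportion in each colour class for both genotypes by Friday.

The natural first move is to stain for a few minutes, as for a section, and look. With a stir-bar preparation I would see mostly colourless cells and be tempted to blame EGTA for stripping the pectin. Yet those cells should turn pink-purple given an hour. Five minutes suits vortexed trichomes, probably because they are injured and more permeable.

I'll therefore stir both genotypes for the same time, rinse, and put 20 µL of suspension with 20 µL of dye in capped tubes. These will sit in a dark drawer at room temperature for 60 minutes. Nobody has established that as the minimum, so I'll also inspect aliquots at 5, 30 and 120 minutes and use one time when both genotypes have stopped changing. Some vortexed wild type will tell me the dye works.

Under brightfield, in water, I'll tally pink-purple, blue-green, mixed and faint/unstained trichomes, each as a share of every trichome seen. If the mutant is still pale, I'll extend the incubation and try Ruthenium Red before reporting less pectin.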